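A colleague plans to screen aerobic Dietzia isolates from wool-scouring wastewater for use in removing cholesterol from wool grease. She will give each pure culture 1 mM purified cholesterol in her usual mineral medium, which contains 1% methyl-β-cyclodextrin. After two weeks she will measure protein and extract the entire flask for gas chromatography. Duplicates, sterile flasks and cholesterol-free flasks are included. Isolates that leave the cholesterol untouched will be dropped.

The measurements are sound, and a reproducible positive against those controls needs no second medium. The rule for dropping isolates is the weak point. Cyclodextrin is a carrier that suits some aerobic actinobacteria, whereas others metabolize cholesterol only with tyloxapol, and still others need no carrier. What lies behind the differences has not been settled. She should allow for similar variation in these Dietzia isolates, or she may throw away a useful one.

Each negative should be tried in carrier-free medium and in medium with tyloxapol, beginning somewhere between 0.05 and 0.5%. She should confirm that the isolate tolerates each carrier on a familiar substrate and cut the dose if it grows poorly. Every new medium needs its own controls.

Any isolate still inactive should then receive an additional organic substrate in each of the three media. Cholesterol loss at that stage shows metabolism, although it does not show growth on cholesterol. I would approve the screen with these two rounds added before anything is discarded.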